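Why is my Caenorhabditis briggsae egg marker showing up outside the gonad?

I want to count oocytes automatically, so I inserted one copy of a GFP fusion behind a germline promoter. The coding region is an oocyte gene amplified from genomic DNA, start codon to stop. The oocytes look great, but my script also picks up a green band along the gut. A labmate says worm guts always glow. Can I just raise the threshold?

Best answer: That band can have two sources, autofluorescent gut granules and GFP made in the intestine. Your genomic fragment carries its native introns, which may contain enhancers. In C. elegans, a single-copy germline construct encoding an oocyte protein can also be expressed in the gut, possibly through intronic sites for GATA factors. That explanation is unproven, so check your own species directly.

Before changing the threshold, image age-matched untagged worms with identical settings, including a long exposure. Subtract their mean intestinal intensity from that of your tagged worms. A remainder that clearly exceeds the variation among controls, is specific to the GFP channel and recurs in independent insertions is probably real.

Scan both intron strands for GATA sites too, remembering that short motifs often occur by chance. Transgene RNA in the intestine would indicate local expression rather than imported protein.

If the signal is real, a higher threshold could hide it but also lose dim oocytes. Try cDNA with synthetic introns at the same locus, and verify that marker too.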